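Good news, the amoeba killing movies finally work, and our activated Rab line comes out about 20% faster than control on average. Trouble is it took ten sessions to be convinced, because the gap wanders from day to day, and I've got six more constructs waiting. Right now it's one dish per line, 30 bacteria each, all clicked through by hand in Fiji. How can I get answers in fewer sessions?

Score more bacteria per session and run the constructs together against a shared control, because much of that wandering is probably sampling noise. If individual killing times have a standard deviation around 70% of the mean, 30 bacteria per line gives about 18% uncertainty on the gap, nearly the size of your effect. With 150, it falls to about 8%. You can check this today by calculating each session's standard error and comparing it with the scatter among your ten gaps.

I'd use an eight-well glass-bottom slide holding the six constructs and two control wells, or two slides if you want the Rab line as a positive control. Image two or three fields per well at 20× every 30 to 60 seconds, with a focus lock. Use one bacterial preparation, grow all the lines to matched density, and shuffle their positions each time. Aim for 150 events per line, spread over many amoebae. Without a motorised stage, wider fields will still help.

If these are Dictyostelium, check whether your ten gaps track harvest density. Denser cultures can kill more slowly, so a denser control can fake an improvement. Also, a control that finishes within about five minutes leaves little room to be faster. In that case, test 2 to 5 million cells per ml, since strains may differ, and grow all lines to the lowest density giving a control median of 15 to 20 minutes with normal feeding. Conclusions then apply to dense cultures.

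Scoring then becomes the bottleneck, so try TrackMate in Fiji to follow the bacteria and export their intensities. Engulfment is the harder moment to detect, so either click only that frame or label the bacteria with pHrodo Red and use acidification as the start. Bear in mind that a Rab could change acidification itself. Validate against your hand-scored movies, and keep bacteria still glowing at the end as censored observations.

Calculate each line's ratio to control within each session and analyse the log ratios, with sessions as replicates. Plan on about four sessions, then confirm the best two constructs in fresh experiments, ideally with independent transformants.

If your gaps scatter much more than sampling predicts, extra bacteria won't be enough. Mix control and test cells in the same well, marking one with a dye and swapping labels between runs, to cancel dish effects. Also check expression each session, since it can drift with passage.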